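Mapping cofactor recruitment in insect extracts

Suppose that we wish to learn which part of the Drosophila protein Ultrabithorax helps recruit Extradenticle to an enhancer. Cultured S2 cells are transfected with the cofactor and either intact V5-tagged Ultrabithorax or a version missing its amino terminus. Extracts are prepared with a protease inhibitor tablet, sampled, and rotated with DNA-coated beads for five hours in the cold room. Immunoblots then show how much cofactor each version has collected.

The detail that matters is that a shortened protein spends five hours in crude extract. Standard tablets inhibit the proteasome poorly, and a deletion can expose a degradation signal. The bait may therefore vanish after the input is sampled, imitating the loss of a binding domain.

Supplement all extracts, controls and binding buffers with fresh MG-132 at 20 µg/mL in addition to the tablet. This dose rests on slender evidence from mammalian lysate, so test it against DMSO alone in fly extract. Blot complete reactions, beads included, before and after incubation, and divide each final signal by its starting value. Both baits and the cofactor should give about one. If they do so in DMSO, the drug is unnecessary. If they fall despite the drug, shorten binding or change inhibitors.

Two other conditions affect recovery. The DNA must arrange the sites so that the complex can assemble, and the baits may alter cofactor abundance. Express bound cofactor as a fraction of its own input, subtract the corresponding fraction from a cofactor-only extract, and compare at similar bait recovery.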